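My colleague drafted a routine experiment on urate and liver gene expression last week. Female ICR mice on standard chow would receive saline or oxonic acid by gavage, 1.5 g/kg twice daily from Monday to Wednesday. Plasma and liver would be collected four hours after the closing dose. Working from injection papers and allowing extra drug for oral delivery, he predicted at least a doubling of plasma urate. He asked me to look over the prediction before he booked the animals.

My review was that he should expect little or no difference from saline at that time. This oral regimen appears to inhibit uricase incompletely, and injection responses cannot be scaled to predict it. He risks comparing livers from two groups with the same urate. The evidence is limited and other laboratories' results are mixed, so I recommended checking as follows.

1. Rebuild the prediction using only sources that match in species, strain, route, dose, duration, purine intake and sampling time.

2. Choose a regimen likely to produce a rise. Adding 1.5 g/kg inosine to each dose should give roughly 120 µM, which is merely low-normal for a person. Alternatively, oral potassium oxonate alone at 250 mg/kg daily for seven days can raise urate in male Kunming mice. That option requires checking for kidney injury and establishing the size and timing of the rise.

3. Above all, run a pilot. Include saline and inhibitor alone, plus inosine alone and the combination if using the precursor. Sample at about one, two, four and eight hours, since one late bleed could miss a brief peak.

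4. With inosine, assess urate's effects by comparing the combination against inhibitor alone. The inosine-only animals reveal what the precursor itself does to gene expression.

5. Make sure the standards quantify both saline and inhibitor-only samples. For the combination, start with a top standard near 300 µM, where 1 µg/mL is 5.95 µM, and adjust both ends after the pilot.

6. Dilute plasma straight into ice-cold 5% perchloric acid and assay within a day. Make fresh urate stock at about 0.5 mg/mL, as alkaline 5 mg/mL stocks can crystallize during long refrigeration.

7. Measure liver urate before interpreting expression, because plasma can rise while tissue does not. Collect promptly, since plasma drifts back toward baseline within one to three days of stopping.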